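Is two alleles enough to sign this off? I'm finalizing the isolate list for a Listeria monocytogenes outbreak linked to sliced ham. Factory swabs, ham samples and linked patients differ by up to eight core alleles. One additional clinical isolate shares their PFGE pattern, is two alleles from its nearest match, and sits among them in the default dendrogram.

Not yet. Unconnected factories can share a lineage, so an unrelated isolate may be closer than your own cases are to one another. Cutoffs and UPGMA dendrograms can both admit it. Rebuild with neighbor joining, which permits unequal rates, using assembly-based or combined summary calls and an outgroup root. Include the isolate provisionally only if it falls inside the clade of factory isolates and linked patients. That placement isn't guaranteed either, so confirm with whole-genome MLST or SNPs and check the patient's exposure, even at two alleles.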